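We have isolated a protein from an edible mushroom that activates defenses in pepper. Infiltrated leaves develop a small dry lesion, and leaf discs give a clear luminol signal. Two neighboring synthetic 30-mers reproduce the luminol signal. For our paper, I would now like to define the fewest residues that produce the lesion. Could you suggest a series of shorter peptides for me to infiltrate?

Use shorter peptides to trim the shared overlap by luminol, but use fusion proteins for lesions. A segment that gives an oxidative burst may cause no visible death as a free peptide and still kill on a carrier, so peptides alone could exaggerate the length required.

Express the trimmed core, the core plus four native residues per side, and stepwise deletions in E. coli behind N-terminal His-tagged maltose-binding protein (MBP). Purify them on nickel without cleaving.

Titrate your whole protein from roughly 1 nM to 1.5 µM. Apply equimolar fusions well above its half-maximal dose, perhaps at 1 µM, with identically purified MBP and full-length fusion on each leaf. Score days two to five in three independent experiments. A negative counts only when a mass-verified fusion repeatedly resembles MBP while a longer one kills. Check specificity by alanine scanning in both assays, confirm in the whole protein, and publish each minimum with readout, format and dose.

This behavior is known from a single family, so compare your core free and fused. If it kills reliably when free, carry on with peptides.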